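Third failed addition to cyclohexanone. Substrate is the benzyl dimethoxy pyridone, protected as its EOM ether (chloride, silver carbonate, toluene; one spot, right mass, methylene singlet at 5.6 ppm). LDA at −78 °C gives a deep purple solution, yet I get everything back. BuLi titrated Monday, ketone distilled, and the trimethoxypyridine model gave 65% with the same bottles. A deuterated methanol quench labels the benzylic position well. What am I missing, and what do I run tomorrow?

My best bet is that you have the N-EOM pyridone. Silver carbonate favours oxygen with ordinary alkyl halides, but EOM chloride can alkylate methoxy pyridones entirely on nitrogen. That isomer can form a purple anion yet fail to add, probably because the anion is too stabilised. Your labelling and model reaction largely clear the lithiation and reagents.

First, take a quick HSQC, since neither mass nor 5.6 ppm distinguishes the isomers. A methylene carbon near 90 ppm supports oxygen, while 70 to 78 means nitrogen.

If it is nitrogen, protect fresh pyridone in dry DMF with DIPEA (2 equivalents) and EOM chloride (3 equivalents, carcinogenic) for about 3 hours at room temperature, without silver. Selectivity varies with substrate, so check the crude ratio and separate on silica.

If it is the ether, suspect deprotonation of cyclohexanone or reversal of the addition on warming, and run three small reactions:

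1. Add precooled ketone at −78 °C, wait 15 minutes, and quench at that temperature with acetic acid in THF. Product here suggests reversal in your earlier runs, if those were warmed.
2. Repeat with 1.5 equivalents of ketone, prestirred for an hour with equimolar LaCl3·2LiCl. Improvement only here points to enolisation, although lanthanum also stabilises the alkoxide. Transmetallating with thoroughly dried CeCl3 is the alternative.
3. Trap with benzaldehyde, which cannot enolise. Failure here too suggests an unreactive or hindered anion.

Check each crude by NMR before chromatography, in case the adduct reverts on silica. If only benzaldehyde works, carry the trimethoxy adduct forward and test selective demethylation on a little, watching for dehydration of the tertiary alcohol.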